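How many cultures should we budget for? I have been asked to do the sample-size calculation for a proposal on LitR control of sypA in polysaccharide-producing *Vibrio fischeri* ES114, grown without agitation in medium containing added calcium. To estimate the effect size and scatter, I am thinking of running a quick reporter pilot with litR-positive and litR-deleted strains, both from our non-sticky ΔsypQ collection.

Run the pilot in both backgrounds, and base the budget on a verified intact effect. That is my instruction to myself, because the non-sticky pair shows roughly a doubling on losing litR, whereas the polysaccharide-producing pair shows hardly any rise. Sharing ΔsypQ does not cancel its influence. Planning around a doubling could leave us with far too few cultures.

I will grow all four strains together under the proposal's conditions, with independent replicates, sampling films and clumps as well as liquid. Then I will compare the two mutant-to-control ratios. If they match closely, the convenient pair can supply the effect size.

A mismatch will not tell me whether biology or handling is responsible, so I will note both values and hold the calculation. My first attempt at resolving it will be to collect entire cultures with their wall growth, break the cells mechanically, confirm lysis and measure activity per total protein.

If the gap closes, I will use the whole-culture effect. If it remains after recovery, lysis and normalisation check out, I will size the experiment from the intact pair's effect and scatter.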